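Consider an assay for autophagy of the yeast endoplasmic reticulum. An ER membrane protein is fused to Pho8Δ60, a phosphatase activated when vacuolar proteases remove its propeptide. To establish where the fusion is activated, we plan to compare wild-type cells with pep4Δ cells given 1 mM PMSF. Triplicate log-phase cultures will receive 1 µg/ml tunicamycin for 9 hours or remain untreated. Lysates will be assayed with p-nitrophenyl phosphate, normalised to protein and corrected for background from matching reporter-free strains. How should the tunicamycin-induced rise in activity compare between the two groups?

I start with what has to happen for the signal to rise. Tunicamycin stresses the ER, some ER is delivered to the vacuole, and proteases there remove the reporter's propeptide. Deleting PEP4 removes proteinase A and largely prevents maturation of proteinase B, while PMSF suppresses residual proteinase B activity. Delivery can continue, but activation should stall.

PMSF does react with other serine hydrolases, so could it make activation elsewhere look vacuolar? That would need a PMSF-sensitive protease outside the vacuole that reaches the propeptide, cleaves it productively and accounts for much of the stress-induced signal. With Pho8Δ60 facing the cytosol, as this assay requires, secretory proteases such as Kex2 are on the wrong side of the membrane, and the proteasome is little affected by PMSF. I see no convincing candidate. Nor should PMSF silence the phosphatase itself, since it is a routine ingredient of Pho8 lysis buffers. It also hydrolyses well within nine hours, so the lasting block comes mainly from the deletion, and its small solvent addition is unlikely to matter.

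I also wonder about tunicamycin doing more than inducing stress. It blocks N-glycosylation and slows growth, which could alter native phosphatase background and protein content. But a cytosol-facing reporter domain is not N-glycosylated, and matching reporter-free strains plus protein normalisation address those shifts. Increased synthesis of the fusion could enlarge the wild-type signal, but uncleaved precursor contributes little activity, so it would not undermine the test of where activation occurs.

I therefore expect a clear tunicamycin-induced rise in wild-type cells and little or none in pep4Δ cells given PMSF, comparing background-corrected increases rather than fold changes from a near-zero baseline. That result would support activation of the fusion in the vacuole, and the comparison is sound as planned.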